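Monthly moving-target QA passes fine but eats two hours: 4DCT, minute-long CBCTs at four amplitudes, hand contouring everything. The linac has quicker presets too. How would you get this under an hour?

I'd automate the contouring and drop to two amplitudes, but keep the minute-long CBCTs. They cost only four minutes of acquisition now, and quick presets sample so few breaths that apparent target size can depend on starting phase. With large, exhale-weighted motion, a 6-second scan can show little more than the target at exhale.

Run one typical amplitude and your largest clinical one monthly, keeping all four for annual QA and after relevant service or upgrades. Replace hand contouring with a saved threshold inside a fixed search box, reporting centroid, superior-inferior length and volume. Use separate thresholds and baselines for 4DCT and CBCT, because they render motion differently. If your software can't automate that, measure length and position from a line profile.

Index the phantom, save the motion programs and reuse a QA patient. Scan the 4DCT first so it reconstructs while you move to the linac. I'd budget 15 minutes at CT, 20 for transfer, setup and CBCTs, and 15 for analysis.

Before switching, run the new analysis on your last three months of images to set baselines without extra machine time, then document the change. If you're still over the hour, alternate the two amplitudes by month or combine the 4DCT with the scanner's monthly QA.

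If you use a quick preset on moving targets clinically, add it as its own check, with repeat scans at baseline to establish its scatter. Compare it with the MIP at all four amplitudes using a cos⁶ waveform, since the envelope can collapse abruptly and still be repeatable.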